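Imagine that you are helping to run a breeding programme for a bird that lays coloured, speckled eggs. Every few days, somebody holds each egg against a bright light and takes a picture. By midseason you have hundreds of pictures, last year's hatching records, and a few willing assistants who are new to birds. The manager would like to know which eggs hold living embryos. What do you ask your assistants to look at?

Many of you will say blood vessels, or a blood ring for death, because that works in chickens. But those are fine details, and a photograph through speckled shell can lose them. Demand vessels, and you push your assistants toward declaring living embryos dead.

Point them to the air cell. In a living egg, that bright pocket at the blunt end meets the dark contents along a clean line. After death, the contents break down and the line smears. So sharp and smooth is scored alive, blurred or vague is scored not alive, and a bad picture is scored unreadable. Tell them explicitly that failing to find vessels does not establish death.

To put this into practice, photograph both ends and supply examples of known eggs at matching ages. When the air cell is ambiguous, turn to the pointed end, where a well-defined, evenly dark shadow argues for life. A merely big shadow does not, because rotting yolk makes one too.

Next, consider timing. The line takes a while to sharpen, roughly the second week of a four-week incubation in ibis. Use eggs that hatched to find that age for your bird, and draw no conclusion from earlier blur. Infertile eggs lack the line as well, but their early pictures show no growing, distinctly edged shadow.

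Now, the evidence comes from a single species, and the cue has not been validated alone. Run a blind pilot on fresh images. For each assistant, calculate the share of living embryos called alive and of dead ones called dead. Measure agreement with kappa, and be prepared for it to be poor. Compare cues by logistic regression on true status, accounting for scorer and repeated pictures of each egg.

Finally, before any egg is thrown away, an experienced person candles it again, checking for halted growth, a shadow that shifts, and fluid slipping into the air space when it is gently tilted.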